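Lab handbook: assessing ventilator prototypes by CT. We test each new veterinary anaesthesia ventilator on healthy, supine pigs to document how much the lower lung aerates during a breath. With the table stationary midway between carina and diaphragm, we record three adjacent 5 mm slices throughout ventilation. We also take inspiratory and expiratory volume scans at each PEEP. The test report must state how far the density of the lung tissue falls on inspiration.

Subtracting one frame from another will probably understate the fall. Pig lung at this level gets denser towards the hila, by roughly 3 HU/mm. Inspiration moves that denser tissue caudally into the plane, hiding part of the change in the tissue you started with.

1. Use three slices acquired simultaneously with the ventilator running. A breath hold allows extra recruitment and may alter the gradient you need.
2. Remove large vessels and bronchi by the same rule in every frame, because even small inclusions shift the mean.
3. Regress inspiratory mean density on slice position. Call the slope g, positive when density rises cranially. Take most care here, because its sign sets the direction of the correction. Findings are mixed between laboratories, so measure it yourself, and repeat for any new level, posture or injury model.
4. Deformably register the expiratory volume to the inspiratory volume, inspect the alignment, and calculate the slice's mean caudal displacement, d. Repeat at each PEEP, since movement may change. Examine ventral-to-dorsal bands too, because healthy lungs move most in their middle and dependent thirds.
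5. Calculate tissue change = observed change − g × d, taking changes as inspiration minus expiration. This removes the density contributed by movement. For example, an observed −60 HU with g = 3 HU/mm and d = 3 mm becomes −69 HU.
6. Compare tracked-tissue and fixed-plane changes in the volume scans, and see whether the gap resembles your correction. Expect roughly 5–15 HU of masking, but do this check because the correction has not been directly validated.

If scans are missing, report the fall as a fixed-plane measurement that is probably conservative. Do not fault a ventilator for a small inspiratory density rise, which may be an artefact. Keep the conclusion regional, since estimating whole-lung change is a separate task.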